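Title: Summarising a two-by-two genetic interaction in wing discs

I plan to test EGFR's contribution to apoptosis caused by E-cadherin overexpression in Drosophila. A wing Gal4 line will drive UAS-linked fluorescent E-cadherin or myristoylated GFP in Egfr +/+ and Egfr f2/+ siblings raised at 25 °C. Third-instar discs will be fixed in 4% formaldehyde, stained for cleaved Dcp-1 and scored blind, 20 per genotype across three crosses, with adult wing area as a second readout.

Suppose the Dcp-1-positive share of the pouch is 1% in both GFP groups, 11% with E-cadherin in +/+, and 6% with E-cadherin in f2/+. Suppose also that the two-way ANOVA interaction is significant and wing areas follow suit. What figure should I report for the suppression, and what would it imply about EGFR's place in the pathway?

The natural figure is 50% suppression. E-cadherin adds 10 percentage points of Dcp-1-positive area in +/+ discs and 5 in f2/+ discs, so the suppression is (10 − 5)/10. Give it with a confidence interval and the interaction test.

That reading would mislead if halving Egfr simply lowered the amount of E-cadherin, weakening the insult. But the excess protein comes from the same Gal4 and UAS transgenes in both sibling groups, bypassing the native gene's transcriptional control. One Egfr copy also supports essentially normal wing development, and your GFP groups show identical baseline death. The mutation would have to remove a substantial share of a strongly driven protein after synthesis, and nothing here points to that.

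So report that losing one Egfr copy halves E-cadherin-induced apoptosis, with adult wing area in agreement. The remaining death is unsurprising with one working copy left. EGFR is a dose-sensitive, positive contributor to this death, which fits a role downstream of E-cadherin, although a dosage interaction alone does not establish a linear order.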